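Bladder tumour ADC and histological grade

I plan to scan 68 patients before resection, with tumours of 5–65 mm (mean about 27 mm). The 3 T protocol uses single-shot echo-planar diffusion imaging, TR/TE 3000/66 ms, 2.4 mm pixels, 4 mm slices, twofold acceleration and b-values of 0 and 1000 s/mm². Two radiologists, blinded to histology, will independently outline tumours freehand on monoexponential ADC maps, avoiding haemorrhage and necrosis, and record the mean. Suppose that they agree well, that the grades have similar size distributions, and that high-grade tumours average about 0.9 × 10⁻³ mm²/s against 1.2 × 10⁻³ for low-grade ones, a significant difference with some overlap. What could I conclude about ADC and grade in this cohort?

High-grade tumours would have an ADC about 25% lower, which fits with more densely packed cells restricting water movement. Blinding and good agreement make reader bias an unlikely explanation, although both readers would share any error in the images themselves.

The error worth sizing up is mixing at the tumour edge. Single-shot echo-planar images are somewhat blurred and distorted, and including urine, with an ADC of roughly 3 × 10⁻³ mm²/s, or normal bladder wall would raise the measured value. A 5 mm tumour spans only about two pixels, so its ADC could be appreciably overestimated. A typical 27 mm tumour, however, spans about eleven pixels and six or seven slices, leaving plenty of interior to measure. Acceleration reduces distortion, and the radiologists draw directly on the ADC maps, so displacement does not create a mismatch between outline and image.

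To manufacture the difference, mixing would have to affect low-grade tumours much more than high-grade ones. As a rough estimate, raising 0.9 to 1.2 would require urine to supply about 30% of the b = 0 signal across the outlined region, in the low-grade group alone. That would be plausible if those tumours were mostly tiny, but your grades have similar size distributions and share the same protocol. Edge mixing should therefore add some scatter and a modest upward bias to both groups, without explaining their separation.

You could conclude that, in this cohort, high-grade bladder tumours have a significantly lower mean ADC than low-grade tumours, by about 0.3 × 10⁻³ mm²/s, and that the measurement is reproducible between readers. ADC is therefore informative about grade before resection, although the overlap means that it will not classify every individual tumour correctly.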